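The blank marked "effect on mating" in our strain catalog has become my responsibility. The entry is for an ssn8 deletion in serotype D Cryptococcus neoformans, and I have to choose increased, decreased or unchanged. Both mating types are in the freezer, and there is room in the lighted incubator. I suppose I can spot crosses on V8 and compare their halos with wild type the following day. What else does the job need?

A next-day halo would mislead me. Crosses lacking this repressor start filamenting sooner than wild type, then show the thinner fringe, so I'd wrongly enter "decreased."

I need onset together with the sparse interior of a diluted mixture spread on a V8-coated slide. Since findings vary among labs, I'll check both against ordinary spots of our stocks at 8–9, 18 and 44 hours, discounting whatever each parent makes alone. I expect an earlier start and busier interiors, and on that result I'll enter "increased," however thin the halo looks.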